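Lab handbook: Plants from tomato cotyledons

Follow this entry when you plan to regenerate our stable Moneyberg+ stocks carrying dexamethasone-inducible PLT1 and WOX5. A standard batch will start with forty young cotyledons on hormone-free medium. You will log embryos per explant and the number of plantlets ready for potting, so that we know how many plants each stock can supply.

Deliver dexamethasone in alginate beads. Mixed into the medium at 10 µM, it gives abundant globular structures that stall, whereas the fewer embryos under beads can become plants.

1. Drop 10 µl portions of sterile 1.6% alginate into 1% calcium chloride, which gels them.
2. Soak them in liquid medium for over an hour to equilibrate.
3. Load them in medium containing 10 µM dexamethasone. Two hours is a provisional choice.
4. Place them on top of cotyledons on inducer-free plates, keeping exposure local.
5. From week four, count and grow on cotyledonary embryos only, since globular counts reward failure.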